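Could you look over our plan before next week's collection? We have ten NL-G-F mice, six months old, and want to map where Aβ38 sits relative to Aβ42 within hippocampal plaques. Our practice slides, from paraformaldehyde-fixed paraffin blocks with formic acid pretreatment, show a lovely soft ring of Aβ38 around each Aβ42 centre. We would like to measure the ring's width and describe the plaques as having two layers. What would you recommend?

Rings like these can form as a result of preparation: after paraformaldehyde and formic acid, Aβ38 turns hazy while Aβ42 keeps much the same appearance. You could therefore measure a very reproducible width that says little about the living brain.

Collect next week's brains into Davidson's fluid, made with two parts 37% formaldehyde, three of 95% ethanol, one of glacial acetic acid and three of water. Immerse them directly after saline perfusion and leave them for a day. For three mice, fix one half your old way.

Dehydrate, clear, embed and cut at around 6 µm. Keep the formic acid, at 98% for four minutes after dewaxing, because citrate autoclaving exposes Aβ42 poorly and leaves the paraformaldehyde haze. Run your double label alongside an N-terminal Aβ stain, and use thioflavin S without acid on the next section.

Expect more solid plaques, though the evidence is descriptive and cannot predict by how much. View the matched halves at equal exposure, and claim two layers only if they persist in Davidson's.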